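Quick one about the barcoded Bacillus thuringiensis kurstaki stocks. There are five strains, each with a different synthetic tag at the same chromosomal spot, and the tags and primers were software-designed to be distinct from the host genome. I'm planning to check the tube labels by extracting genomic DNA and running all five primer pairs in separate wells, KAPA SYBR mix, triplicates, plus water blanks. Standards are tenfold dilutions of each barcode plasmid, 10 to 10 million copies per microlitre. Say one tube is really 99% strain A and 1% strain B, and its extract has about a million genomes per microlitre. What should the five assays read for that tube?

SYBR reports any double-stranded DNA, so it helps to picture what the B well would show if the tube were pure A. It would contain a million host genomes per microlitre of extract and plenty of the wrong barcode, neither of which your water blanks test. To mimic 1% B, the B primers would have to amplify that material at about one hundredth of the true signal. With distinct synthetic tags and primers designed against the host, that is unlikely. Weak mispriming would more probably appear near the bottom of the curve, roughly a thousandfold below the real B signal.

Primer dimers could also give a signal without any target, but they usually emerge late, melt differently and often appear in the water blanks too. They could confuse a call at ten copies, but hardly one at ten thousand. Nor will abundant A hide B by competing for reagents, because A is not being amplified in the B well.

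Supercoiled plasmid standards can amplify a little late compared with genomic DNA, inflating absolute counts, perhaps by a few fold. That bias should be similar for similarly prepared plasmids and largely cancel in the ratio. Linearising them helps if the absolute numbers matter.

The A assay should therefore read about 990,000 copies per microlitre, effectively a million, and B about 10,000, both comfortably within your standards. At near-perfect efficiency, B should cross threshold about 6.6 cycles after A, and each should give a single melt peak matching its standard. C, D and E should be undetected or show only late background below the ten-copy standard, and the blanks should be negative or similarly late. You would read the tube as strain A with roughly 1% B, using B's signal to spot the contamination, since 99% and 100% A are indistinguishable by qPCR.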